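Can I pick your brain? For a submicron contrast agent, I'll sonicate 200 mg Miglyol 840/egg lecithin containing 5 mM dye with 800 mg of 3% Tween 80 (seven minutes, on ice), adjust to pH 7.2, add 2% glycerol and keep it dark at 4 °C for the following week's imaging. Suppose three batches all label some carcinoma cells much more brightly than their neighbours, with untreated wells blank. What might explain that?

A cell meeting this preparation encounters droplets, Tween micelles and whatever dye they release. Within minutes, exchangeable dye can enter its membranes, and over tens of minutes droplets can be endocytosed. Neighbours differ in exposed surface, cell cycle stage, lipid stores and efflux, so equal exposure can readily give unequal brightness.

Injury is the main alternative. The stock contains about 2.4% Tween 80, and 2% glycerol supplies only roughly 220 mOsm/L of a permeant solute. In nearly undiluted emulsion, a cell could swell, leak and stain brightly before being imaged. At around a hundredfold dilution in medium, the osmotic stress disappears and brief surfactant exposure is usually tolerated.

Droplets enlarged during storage might also deliver uneven doses, but this well-emulsified oil should last a cold week, and large droplets would float away from adherent cells. Blank untreated wells exclude ordinary autofluorescence, without showing how the dye entered.

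Provided the emulsion is well diluted, the likeliest explanation is real variation between cells in dye uptake and retention, which need not mean uptake of intact droplets or selectivity for a malignant subtype. A membrane-impermeant viability stain would show whether the bright cells are intact, and a matched dye-in-Tween control would show whether the pattern needs droplets at all.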